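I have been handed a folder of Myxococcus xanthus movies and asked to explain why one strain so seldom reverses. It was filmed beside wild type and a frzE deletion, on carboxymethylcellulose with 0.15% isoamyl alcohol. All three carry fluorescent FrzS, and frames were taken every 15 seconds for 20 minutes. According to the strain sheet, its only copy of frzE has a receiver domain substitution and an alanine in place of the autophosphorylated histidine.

Ordinarily I would compare the strain with the deletion and read matching low rates as lost signaling. The weakness of that reading is that a receiver mutant can also stop reversing at this dose, probably because a strongly stimulated kinase without its brake sends too much signal.

That requires a working kinase, though. This strain lacks the histidine on which FrzE phosphorylates itself, and it has no second copy. It cannot pass phosphate downstream, whatever the state of its receiver. There is no excess output to relieve, so I have no reason to order a dose series or a frzZ deletion to look for rescue.

I will score the existing movies as usual. I will keep cells tracked for at least 10 minutes and count a direction change only when FrzS switches poles, so that stick-slip movements do not inflate the rate. Then I will divide verified reversals by tracked time and compare the three strains. If the mutant sits with the deletion, I will attribute its defect to lost kinase activity.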